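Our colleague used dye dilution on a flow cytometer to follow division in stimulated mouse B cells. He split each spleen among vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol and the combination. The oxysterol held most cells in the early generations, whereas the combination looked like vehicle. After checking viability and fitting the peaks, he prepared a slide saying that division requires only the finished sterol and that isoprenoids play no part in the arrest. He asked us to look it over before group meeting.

Presented now, the slide would rule out isoprenoids using cells that may have resumed making them. Cholesterol supplied alongside 25-HC can lift the repression of SREBP-2 targets, and dye peaks look the same whether an inhibition was bypassed or cancelled. This behaviour has been seen in human T cells, but whether it extends to his B cells needs checking.

He should repeat the four treatments and collect RNA while the cells are responding. For LDLR, HMGCS1, FDFT1 and DHCR7, using mouse primers, he should compute 2^(−ΔCt) from target Ct minus reference Ct and normalise to vehicle from the same spleen.

The combination is the deciding sample. Division despite continued repression would favour bypass by cholesterol. Division with recovered transcripts would fit sterol supply, renewed synthesis or neutralised 25-HC, and the slide should then claim only that cholesterol counteracted the oxysterol and division tracked pathway expression.

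To address isoprenoids directly, he should establish a mevalonate-reversible statin effect, compare it with prenyltransferase inhibition, and attempt rescue with farnesyl or geranylgeranyl pyrophosphate.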